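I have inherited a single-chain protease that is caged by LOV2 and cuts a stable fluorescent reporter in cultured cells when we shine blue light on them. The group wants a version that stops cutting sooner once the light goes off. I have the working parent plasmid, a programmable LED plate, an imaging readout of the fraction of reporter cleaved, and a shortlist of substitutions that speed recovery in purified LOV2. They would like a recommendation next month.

Installing the fastest substitution would assume that it changes only the lit lifetime. I should instead expect more cutting in darkness, since recovery mutations in either direction often damage the switch. Cleaved reporter persists, so even a slow leak will build up. This expectation comes from one recombinase fusion, and other labs' results are mixed, so I need to test it on our protease.

1. I will build several candidates, because most could fail.

2. I will run each beside the parent, lit and unlit, with equal expression times. Leaky or unresponsive ones go out before any kinetics. This is the step that matters most.

3. I will hold the temperature fixed and measure the cleavage ceiling under prolonged light. I will report dark cleavage separately from induction, (light − dark)/(ceiling − dark), because the subtraction hides leak.

4. I will pulse the survivors with periods of 10 and 60 seconds, lit for 10–50% of each period. A faster switch should trail the parent with long gaps and catch up with short ones. A persistent deficit suggests a weaker protease.

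5. I will model the active fraction as dp/dt = kon(1 − p) − koff·p, with kon proportional to intensity, around one per second in bright light and zero in darkness. A recombinase needs a term for its four subunits, but for our single chain I will try a cleavage rate of R = R0·p. Predicted induction is 1 − exp(−∫R dt). Each variant gets its own koff and R0. The model omits dark activity, so it suits only tight variants.

6. I will check that the parent deactivates in a plausible tens of seconds and that the ranking survives a steeper dependence on p.

My recommendation will quote mutant-to-parent koff ratios from the fusion. I should warn the group now that these may be far smaller than the shortlist suggests.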